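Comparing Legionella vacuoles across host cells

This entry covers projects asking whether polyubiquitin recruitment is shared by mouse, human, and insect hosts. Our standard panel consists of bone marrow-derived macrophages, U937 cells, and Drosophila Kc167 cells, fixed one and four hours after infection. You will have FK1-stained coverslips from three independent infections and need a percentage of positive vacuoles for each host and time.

1. **Check wild type against dotA in intact cells of every host.** The mutant cannot translocate effectors and supplies the negative control. If the two clearly differ, score intact cells and skip steps 3 and 5. Mouse macrophages and U937 usually pass, at about 55–80% positive for wild type.

2. **Examine the cytosol at matched, unsaturated settings.** FK1 binds polyubiquitin there too, so simple counting can miss rings. Calculate contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation, and ask whether a macrophage ring would show in the other hosts. Secondary-only slides miss this primary-dependent background. Masking in U937 differs among labs and is unconfirmed in Kc167, so judge from your own controls.

3. **Isolate vacuoles if bright cytosol hides the positive control.** This removes the background. Gently disrupt unfixed cells in cold, isotonic buffer without detergent to preserve membranes. Include protease inhibitors and N-ethylmaleimide to preserve ubiquitin chains, and follow breakage by microscopy. Pellet nuclei and whole cells at low speed, centrifuge the postnuclear supernatant onto coated coverslips, then fix and stain.

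4. **Prepare and score all hosts alike.** Otherwise handling confounds the comparison. Select vacuoles independently of ubiquitin, requiring a membrane marker so that bare bacteria do not count as negatives. Score at least 100 per replicate against a dotA-based threshold.

5. **Verify any isolation.** Low-background macrophages should keep their intact-cell score, and dotA should remain negative. A shift suggests that handling removed or added signal.

6. **Compare preparations before interpreting.** A gap that closes points to masking. A lasting gap calls for checks of membrane damage, timing, ubiquitination, and selective vacuole loss.

7. **Report obscured samples as not reliably assessable in intact cells.** Hidden rings establish neither reduced nor equal recruitment, and no correction factor can recover the count.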